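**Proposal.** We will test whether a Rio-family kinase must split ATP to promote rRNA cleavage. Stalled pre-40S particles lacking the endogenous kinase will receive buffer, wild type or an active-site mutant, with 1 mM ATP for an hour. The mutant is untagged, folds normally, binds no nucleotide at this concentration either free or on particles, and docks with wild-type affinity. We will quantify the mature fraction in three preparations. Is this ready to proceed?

**Review.** The usual objection, that the substitution might wreck the protein, is answered by its normal folding and docking.

A subtler issue is the use of a small change to represent zero catalysis. Residual activity can support a full response when each particle needs a single event. Human RIOK1 D324A, for instance, is called kinase-dead but appears to split ATP and keep the products on matured subunits, so its rescue cannot exclude a catalytic role.

For that to happen, the enzyme must first bind ATP. This mutant does not, even on particles at the working concentration, which leaves no route to a hidden turnover. I recommend proceeding as written. Cleavage clearly above buffer and comparable to wild type would show that this kinase need not split ATP for the step.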